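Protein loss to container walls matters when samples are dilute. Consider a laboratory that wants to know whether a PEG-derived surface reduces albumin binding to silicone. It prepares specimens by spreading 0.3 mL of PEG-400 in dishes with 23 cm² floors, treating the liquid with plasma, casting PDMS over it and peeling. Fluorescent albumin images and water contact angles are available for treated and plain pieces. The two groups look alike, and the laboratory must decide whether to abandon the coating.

A binding assay can judge a coating only if the coating is present. Examine the contact angles first, because values near 115° suggest that both groups expose bare silicone. The stated volume gives about 130 μm of liquid. Above roughly 50 μm, the plasma-formed skin remains incomplete or is lost during casting, probably because its folds cannot reach the supporting floor.

Remake the specimens on 20–30 μm of PEG. Weigh a dish activated with Ar/O2 plasma, flood it with 0.1 g/cm², and let it drain under vacuum, mouth downward at about 35°, for an hour. The retained mass m in grams gives the depth in micrometres as 10,000m/(1.123A), where A is the floor area in cm². Adjust the time until these dishes retain about 52–77 mg, and only then apply the plasma. Few depths have been tested, so confirm this window on your own equipment.

For an even surface, deposit about 200 nm of ethylene plasma polymer between two argon treatments. Cast on closed, matte skins, and repeat the albumin assay within a week on rinsed pieces reading 0–20° at several spots.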